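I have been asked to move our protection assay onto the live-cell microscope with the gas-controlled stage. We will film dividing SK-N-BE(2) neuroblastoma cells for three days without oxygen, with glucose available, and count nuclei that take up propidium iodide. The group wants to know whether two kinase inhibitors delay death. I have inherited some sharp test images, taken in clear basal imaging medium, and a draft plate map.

My instinct is to keep that medium for its low background, but it has no serum. Without serum the cells may make less protein, save ATP and survive on glycolysis. I could film three days of almost no death. Changing the detector does not change that energy budget.

So I will add 10% serum and the normal supplements, equilibrate for about 15 hours in 95% N₂/5% CO₂, and put it on unstarved cells just before filming. I will score 100 × dye-positive cells/total cells in each well, since growth will differ.

Can I trust this for our cells? The evidence covers one line, the explanation is inferred, and other labs' findings are mixed. Some non-neuronal tumour cells actually tolerate hypoxia worse with less serum. My first run will therefore cross serum or none with hypoxia or air, looking for partial killing at 24, 48 and 72 hours.

I also need wells with 5 µg/mL cycloheximide, which I expect to be protected. Kinase inhibitors can slow translation too, so I will measure protein synthesis before crediting either with a specific survival mechanism.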